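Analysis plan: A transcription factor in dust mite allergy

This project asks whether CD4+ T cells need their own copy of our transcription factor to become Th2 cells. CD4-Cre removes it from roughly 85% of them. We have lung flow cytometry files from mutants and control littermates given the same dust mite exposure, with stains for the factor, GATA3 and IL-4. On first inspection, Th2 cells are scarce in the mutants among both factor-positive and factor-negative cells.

We will first compare undeleted cells with littermate cells. If they are impaired, their resemblance to deleted cells will be reported as inconclusive. Th2 differentiation feeds on IL-4 from other responders, so an intact minority may fail for lack of signal.

The deciding analysis will use mixed marrow chimeras. Irradiated CD45.1 hosts will receive equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow at least eight weeks before exposure. The expected competent fraction, 1 − (mutant share × deletion efficiency), rises from 15% to about 58%.

We will gate live single CD4+ T cells by donor, exclude host cells, and separate undeleted mutant cells by factor staining. The primary endpoint is GATA3+ IL-4+ frequency, tested between donors with pairing by mouse. Secondary endpoints are the GATA3-high to GATA3-low ratio and IL-4 within each gate.

Interpretation requires a robust control donor response, judged against control-only chimeras. Failing that, we will repeat with less mutant marrow. Impaired mutants beside responding controls will indicate an intrinsic requirement, while normal responses in both will suggest an environmental defect. Neither outcome directly tests IL-4 shortage.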